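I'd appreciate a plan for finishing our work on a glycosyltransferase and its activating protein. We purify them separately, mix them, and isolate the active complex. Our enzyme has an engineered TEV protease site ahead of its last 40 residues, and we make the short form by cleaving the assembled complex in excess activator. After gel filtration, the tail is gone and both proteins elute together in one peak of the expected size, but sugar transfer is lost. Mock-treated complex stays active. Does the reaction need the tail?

It probably does, and your present design can establish that. An inactive truncation is suspect when it has been expressed and purified without a partner that normally protects it from aggregation. In that situation, binding and a working full-length control are insufficient, and the truncation itself must be co-expressed. You remove the tail only after an active complex has formed, with activator present throughout. Your short form has never had to fold or survive alone, so that explanation does not apply and you can proceed with ordinary controls.

1. Confirm by intact mass measurement that cleavage occurs only at the intended site and leaves the activator whole.
2. Treat a complex lacking the engineered site with the same amount of TEV protease. It should retain activity, which excludes inhibition by the protease or its buffer.
3. Sample a cleavage time course, measuring both the uncleaved fraction and the initial rate. If the tail is required, they should fall together.
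4. Pass cleaved and mock-treated samples through identical gel filtration steps, and quantify both proteins on a calibrated gel.
5. Assay equal enzyme concentrations with increasing free activator, in case cleavage makes the complex dissociate at assay dilution. Include activator alone and a catalytically dead complex to define background.
6. Vary the sugar donor and acceptor in turn, since weaker substrate binding can look like complete inactivity at a single concentration.
7. Divide the background-corrected rate per enzyme of the cleaved complex by that of the mock-treated complex. Repeat with independent preparations, and report a detection limit if no product appears.

If extra activator or substrate restores the rate, the tail mainly supports the corresponding interaction. If the cleaved complex stays assembled, unaggregated and inactive throughout, take the result at face value and report that the tail is required for activity under your in vitro conditions. Whether it contributes catalytic residues or holds the active site in shape is a question for point mutations.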